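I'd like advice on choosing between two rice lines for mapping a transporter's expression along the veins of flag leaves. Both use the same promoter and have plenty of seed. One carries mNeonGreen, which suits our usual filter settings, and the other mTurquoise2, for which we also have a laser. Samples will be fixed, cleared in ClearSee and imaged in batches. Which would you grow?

Start with what the label must endure before you see it. Yours will spend weeks in a solution that pulls substances out of tissue, and treatments of that sort seldom confine themselves to their target. People who repeatedly harvest cells from heart fragments without serum can see their yields collapse, probably because the harvesting enzyme also strips the coating that new cells grip. The tissue gets blamed for what the procedure did.

In your case, a reporter lost during clearing would make active stretches of vein look silent, and you would draw the expression domain too small.

Grow the mTurquoise2 line. Nothing about colour predicts this, but in rice blades it withstands ClearSee after 1.5 hours of fixation. mNeonGreen is not adequately preserved even by scraping the leaf or fixing overnight, for reasons that remain unsettled. Put 5 mm pieces in fresh 4% formaldehyde with 0.1% Silwet L-77 at room temperature. Release and restore the vacuum five times, then every quarter of an hour for the full period, even if the pieces sink. If you need the mNeonGreen line later, image it alive, scraped and mounted in PBS.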